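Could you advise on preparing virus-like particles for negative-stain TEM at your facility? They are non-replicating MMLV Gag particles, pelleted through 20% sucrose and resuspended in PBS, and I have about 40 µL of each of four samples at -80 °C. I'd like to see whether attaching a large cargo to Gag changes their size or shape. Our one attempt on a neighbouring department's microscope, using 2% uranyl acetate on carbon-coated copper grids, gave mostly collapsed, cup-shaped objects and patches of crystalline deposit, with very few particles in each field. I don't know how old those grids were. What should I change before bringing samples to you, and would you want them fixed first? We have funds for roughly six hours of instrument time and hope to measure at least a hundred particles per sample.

I'd change the buffer and grids first. Phosphate precipitates uranyl acetate, which probably explains your crystals, and old carbon binds particles poorly.

Use freshly glow-discharged grids. Adsorb 3 to 5 µL for two to five minutes, wash quickly on three water drops, then stain with filtered 2% uranyl acetate for 30 seconds. If particles remain sparse, adsorb longer or concentrate them.

The cups are probably drying artefacts, so yes, fix first. Thaw 10 µL of each on ice and add glutaraldehyde to 1% for 15 minutes, keeping the rest frozen.

Spend one hour screening your control and cargo samples, leaving about an hour per sample for imaging, and measure offline. Negative stain should reveal large size differences, but if collapse persists or the change is subtle, use cryo-EM.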